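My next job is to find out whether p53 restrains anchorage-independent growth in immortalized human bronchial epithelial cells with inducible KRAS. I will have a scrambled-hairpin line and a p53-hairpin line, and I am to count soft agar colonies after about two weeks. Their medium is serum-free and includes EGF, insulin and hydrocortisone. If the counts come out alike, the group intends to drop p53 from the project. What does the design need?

Most people would plate both lines in complete medium and take similar counts as the answer. I have a reason to check that reading. In engineered human mammary epithelial cells, constant EGF, insulin and hydrocortisone allow many colonies despite intact p53, and knockdown adds little. Leaving all three out for the first three days separates the lines, although that schedule is not proven better side by side.

That is known for mammary cells in 10% serum. Mine are bronchial and serum-free, so they may respond differently or tolerate withdrawal poorly.

After confirming knockdown by Western blot, I will split one batch of each line between two schedules, in triplicate on one day. One gets complete medium throughout. The other gets washed cells, with the three supplements absent from both layers and the overlay until three days have passed. KRAS goes on at plating in both. Should neither separate the lines, I will check viability, induction, knockdown and p53 function.

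We will keep p53 in the project until I have counted both schedules.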